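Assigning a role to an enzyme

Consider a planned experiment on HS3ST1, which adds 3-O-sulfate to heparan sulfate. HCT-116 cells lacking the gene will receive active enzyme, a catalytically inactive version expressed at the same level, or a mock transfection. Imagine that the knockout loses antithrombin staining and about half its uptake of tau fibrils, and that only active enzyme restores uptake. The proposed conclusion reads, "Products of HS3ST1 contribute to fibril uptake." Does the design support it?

It does, and the ordinary reading of a rescue experiment applies. Compare uptake in each transfected group with that in wild-type cells. Recovery with active enzyme ties the defect to the deleted gene. Failure of the equally expressed inactive version shows that catalysis is required, and the mock group accounts for the transfection procedure.

Trouble arises with a different kind of statement. HCT-116 cells without HS3ST1 retain most of their measured 3-O-sulfated heparan sulfate despite having no antithrombin staining above background. An author who calls them devoid of the modification, or calls their residual uptake independent of it, is asking more of the stain than it can show.

The proposed sentence makes neither claim. It concerns what the enzyme's activity adds, and it rests on restoring that activity. Any leftover material belongs to the knockout background shared by all three groups, so the inference holds wherever that material comes from. No structural analysis is needed for this purpose. Run the three transfections and, given the stated outcome, report the conclusion as written.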